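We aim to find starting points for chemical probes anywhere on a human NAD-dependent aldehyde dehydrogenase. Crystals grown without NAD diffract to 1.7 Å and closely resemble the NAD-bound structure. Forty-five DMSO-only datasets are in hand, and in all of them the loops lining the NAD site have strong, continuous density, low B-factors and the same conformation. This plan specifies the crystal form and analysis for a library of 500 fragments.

A hasty decision to reject these crystals for lacking NAD would spend weeks replacing a suitable system. Apo crystals cause trouble when the missing cofactor leaves nearby loops disordered and variable. PanDDA then reports their departures from the average map as events, which can overwhelm those from ligands. In that situation, co-crystallization with saturating cofactor is the remedy.

Resolution and overall similarity would not settle the question, but our solvent datasets do. The relevant loops are ordered and alike in every crystal after exposure to DMSO, which is the locally reproducible ground state that the analysis requires.

We will therefore screen the apo form. We will complete the ground-state model from the controls, soak the library under matching conditions and run PanDDA in the usual way. Each event will be judged by its fit to the soaked fragment and its contacts with the protein. Extra density beside convincing ligands will be examined for induced conformations. Accepted hits will be grouped by site, and inhibition will be tested separately.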